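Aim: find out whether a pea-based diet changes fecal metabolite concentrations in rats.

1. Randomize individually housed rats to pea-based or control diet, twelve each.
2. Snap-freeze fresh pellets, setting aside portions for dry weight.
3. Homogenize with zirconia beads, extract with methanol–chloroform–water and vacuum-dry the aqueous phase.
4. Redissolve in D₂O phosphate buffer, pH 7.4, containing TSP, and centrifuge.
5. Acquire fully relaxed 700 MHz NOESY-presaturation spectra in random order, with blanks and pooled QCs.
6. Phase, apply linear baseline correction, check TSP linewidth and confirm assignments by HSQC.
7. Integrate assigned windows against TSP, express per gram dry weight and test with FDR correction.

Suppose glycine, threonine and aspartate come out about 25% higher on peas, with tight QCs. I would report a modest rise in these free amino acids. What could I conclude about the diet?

An integration window counts every proton resonating within it, so I have to consider whether these three could rise by 25% with the free amino acids unchanged.

Some explanations are easy to discount. Full relaxation removes saturation bias, dry weight accounts for wetter pellets, and random order handles drift. TSP binding to protein could inflate concentrations, but its linewidth is checked, and a reference error would lift every metabolite together.

What lies beneath the peaks concerns me more. A pea diet may deliver different amounts of undigested peptides and soluble carbohydrate, or increase mucin shedding. The extraction removes most intact protein, but fragments can remain in the aqueous phase, and NOESY presaturation retains their broad signals. A linear baseline cannot remove those uneven humps, so their area would be credited to the assigned metabolites. Glycine near 3.56 ppm sits among sugar signals, threonine near 1.33 ppm overlaps lactate, and aspartate's weak multiplets near 2.7 to 2.8 ppm lie over peptide side chains. A modest background difference could plausibly supply the entire effect. Tight QCs would show only that it was measured reproducibly, while HSQC confirms that the amino acids are present without establishing their share of each integral.

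Even a real rise would be a concentration per gram of dry feces. Fiber changes fecal bulk, so it would not by itself demonstrate greater daily excretion, poorer absorption or altered microbial production.

For now, I would conclude only that the diet changes signal in these spectral regions. I am confident the integrals alone cannot establish a rise in free amino acids, although one may exist. Before reporting it, I would add one check: quantify the three in unhydrolyzed extracts by LC-MS with isotope-labeled standards. If the increase persists, your statement stands, and if it disappears, background is the likely explanation.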